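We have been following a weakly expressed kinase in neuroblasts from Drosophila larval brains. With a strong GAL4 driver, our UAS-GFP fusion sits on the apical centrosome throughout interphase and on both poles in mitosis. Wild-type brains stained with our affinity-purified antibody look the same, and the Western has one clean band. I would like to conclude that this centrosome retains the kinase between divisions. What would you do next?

I would leave retention open until you have watched the kinase at its native level. GAL4-driven excess can keep a transient protein on the centrosome. Separately, your antibody could bind a resident coiled-coil protein that shares the kinase's position on the blot. Either would mimic retention, so one result cannot vouch for the other.

Knock mNeonGreen into the end of the endogenous coding region and verify the junctions by PCR. Should the signal be faint, switch to two linked copies with different codon usage. Do not go back to GAL4 for brightness.

Make sure the flies develop normally and their neuroblasts spend the usual time in mitosis. Cross in red tubulin, then film explanted brains at low laser power through successive divisions. Record when the kinase appears and disappears relative to nuclear envelope breakdown, anaphase and cytokinesis.

Give a healthy knock-in the most weight. If interphase shows no signal, say "not detectable," because a small pool could escape you. Before blaming the antibody, which is only a suspicion, stain null clones or RNAi-depleted neuroblasts.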